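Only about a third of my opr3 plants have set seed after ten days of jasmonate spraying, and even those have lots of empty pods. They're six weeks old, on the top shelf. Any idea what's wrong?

Most likely the jasmonate isn't reaching enough buds at the right stage. Only those shortly before opening respond, so empty pods from earlier flowers or missed days are expected. Wet the bud clusters daily with fresh 0.03% methyl jasmonate in 0.01% Tween 20, and cover for an hour or two. Check which compound you have, since sprayed free JA tends to rescue poorly and JA-Ile hardly at all, probably because they enter closed buds less easily. If you're using OPDA, switch, as it won't rescue opr3.

The other suspect is heat on the top shelf. Check the temperature at flower height and look at any wild type alongside. If it's approaching 30°C, or their pods are poor too, move everything down to about 21°C.

Six weeks isn't too old. Tie thread below today's buds and look for elongating pods above it in a week. If flowering is finishing, cut back and treat the side shoots.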